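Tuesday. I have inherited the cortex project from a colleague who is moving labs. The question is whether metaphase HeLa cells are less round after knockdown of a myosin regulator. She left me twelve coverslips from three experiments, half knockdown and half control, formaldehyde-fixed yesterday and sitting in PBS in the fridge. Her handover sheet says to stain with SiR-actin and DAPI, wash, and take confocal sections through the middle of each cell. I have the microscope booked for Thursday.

My first thought is whether the dye could affect roundness. It can in live HeLa cells, because SiR-actin stabilises actin and can provoke blebbing during mitotic rounding, particularly with verapamil. If I were filming divisions, I would use SiR-XActin and leave it in the medium. But these coverslips were fixed yesterday, and nothing I stain them with can make the cortex contract or bleb now. Her protocol is right. I actually want the tighter binder here, as it will be brighter and will stay put through the washes.

I will stain all twelve together with 500 nM SiR-actin, add DAPI, and rinse them identically. Someone else can code the slides for me.

On Thursday I will pick cells by their aligned metaphase chromosomes before looking at actin, so that I do not favour the round ones. I will image each at its widest plane with the same settings, trace the cortex, and compute 4π × area / perimeter². Then I will compare knockdown and control means within each experiment, which gives me three paired replicates.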